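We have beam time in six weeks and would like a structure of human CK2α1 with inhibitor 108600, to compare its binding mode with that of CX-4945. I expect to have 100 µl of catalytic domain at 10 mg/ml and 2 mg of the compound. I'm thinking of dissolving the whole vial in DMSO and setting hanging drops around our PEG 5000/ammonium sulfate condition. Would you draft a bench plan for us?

Please keep that vial out of DMSO. The powder will dissolve, but when the solution meets CK2α1 in a PEG/ammonium sulfate drop, you get heavy precipitate and no crystals. The same inhibitor supplied in a blend of Cremophor EL, ethanol and PEG 400 gives co-crystals that diffract to high resolution. The mechanism is unresolved, but the recipe works for exactly your protein and compound.

First, prepare the blend. Its final composition is 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Cremophor and PEG 400 are viscous, so pipette slowly and mix well. Dissolve a weighed portion of 108600 in it at 10 mM, and keep the tube capped to limit ethanol loss. This is the part of the plan that matters most.

Next, make the reservoir solution, which is 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.

For each drop, place 1 µl of your protein on a cover slide, mix in 1 µl of reservoir and add 0.2 µl of inhibitor stock. The resulting 2.2 µl contains about 0.9 mM compound. Invert the slide over its well, seal it and store the tray at 20 °C. A full 24-well tray takes 24 µl of protein and just under 5 µl of stock, leaving you plenty for repeats.

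Watch for thin plates, and handle them gently when you harvest. Take several to the beamline. Once you have solved the structure, use an omit map to confirm 108600 in the ATP site, and only then superpose your model on the CX-4945 complex.

Order the Cremophor EL now if you have none, and set the first tray as soon as the protein is ready.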